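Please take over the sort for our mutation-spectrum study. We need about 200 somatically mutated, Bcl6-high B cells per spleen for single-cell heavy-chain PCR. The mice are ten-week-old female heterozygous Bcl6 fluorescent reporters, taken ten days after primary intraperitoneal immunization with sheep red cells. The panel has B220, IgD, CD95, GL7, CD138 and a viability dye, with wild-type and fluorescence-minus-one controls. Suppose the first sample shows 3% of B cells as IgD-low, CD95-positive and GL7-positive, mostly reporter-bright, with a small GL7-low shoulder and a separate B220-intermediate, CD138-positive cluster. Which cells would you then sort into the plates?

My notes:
Three percent of B cells with this phenotype is a believable germinal center response ten days after sheep red cells. Even a modest splenic B cell count gives hundreds of thousands of candidates, so I can afford a clean gate. What matters is whether that gate delivers Bcl6-high cells with mutated heavy chains.

Could the reporter mislead me? Fluorescence can outlast the native protein, and a modified allele may work imperfectly. But these mice retain a normal copy and have evidently formed germinal centers. Bcl6 is autosomal, so being female and heterozygous creates no X-inactivation mosaic. Lingering fluorescence should matter chiefly in departing cells, and requiring strong GL7 and CD95 removes many of those.

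The GL7-low shoulder may contain cells entering or leaving the reaction. Excluding it would matter for a census of every responding cell, but I need Bcl6-high cells, and it is small. The B220-intermediate, CD138-positive cluster looks like plasmablasts and plasma cells. Their abundant immunoglobulin message would make an RNA-based PCR look excellent, yet they have shut down Bcl6, and many will come from the barely mutated extrafollicular response. They stay out.

Brightness doesn't count mutations, so I also have to consider timing. By day ten, hypermutation has been running for several days, and I expect most germinal center cells to carry a few heavy-chain changes, with some still germline. That light load also makes it unlikely that primer mismatches will lose enough mutated sequences to distort the spectrum. Taking only the very brightest cells would buy no dependable enrichment.

I'll sort live, single, B220-high, CD138-negative, IgD-low, CD95-positive, GL7-high, reporter-bright cells, taking the whole main cluster with boundaries set from the existing controls. Five or six 96-well plates per spleen should yield about 200 mutated sequences after ordinary PCR failures and germline cells. I'm confident that the conventional population is the right one here.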